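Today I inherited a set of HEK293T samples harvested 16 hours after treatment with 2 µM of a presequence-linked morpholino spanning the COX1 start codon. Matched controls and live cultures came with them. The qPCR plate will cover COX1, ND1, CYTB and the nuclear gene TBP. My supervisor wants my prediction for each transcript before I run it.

I predict much less COX1 mRNA, with the others steady. Morpholinos do not cut, yet this block can deplete the transcript in cells, unlike internal binding or silencing in isolated mitochondria. I will calculate 2^(−ΔΔCt) against TBP and against ND1 and CYTB, looking for loss both ways, and confirm silencing by labeling new proteins under emetine. Impaired translation remains a tentative explanation, since ribosome inhibitors lower, raise or spare this mRNA depending on the lab. I must check our own response and measure any other target separately.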